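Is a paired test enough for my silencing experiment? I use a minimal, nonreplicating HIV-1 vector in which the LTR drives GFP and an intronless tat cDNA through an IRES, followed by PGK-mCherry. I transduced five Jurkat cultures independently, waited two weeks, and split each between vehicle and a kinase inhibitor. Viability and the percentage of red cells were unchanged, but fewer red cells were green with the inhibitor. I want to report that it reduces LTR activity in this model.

Yes. A marker cassette can create false latency when it lies between the tat/rev coding exons and depletes their products. Labs differ on that effect, so anyone using that layout should check tat/rev RNA against the parent vector. Your Tat comes from a cDNA, with no intron to interrupt, and splitting each culture already matches infection levels.

Divide double-positive cells by all mCherry-positive cells in each sample, run a paired t-test across the five cultures, and report the mean difference with its confidence interval. Your interpretation is reasonable for this model.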